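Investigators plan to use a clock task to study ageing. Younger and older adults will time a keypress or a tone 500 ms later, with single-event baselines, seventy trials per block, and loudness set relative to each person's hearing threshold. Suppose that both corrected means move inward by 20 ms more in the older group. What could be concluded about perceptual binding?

**Model answer.** Poorer hearing is the obvious objection, but individually set loudness addresses audibility.

The comparison rests on averages that treat every observation as belonging to its assigned category. When a few belong elsewhere, their distinctive values emerge as a mild property of the entire set. Similarly, a dip in the average DNA packaging profile of unstable yeast transcripts comes mainly from doubtful catalogue entries, which may really be stable transcripts.

Here, some supposed action reports may be reports of the tone, and vice versa. Both means then move inward by about the error rate times the delay. If older adults erred on an additional 4% of trials, they would appear to bind 20 ms more with identical perception.

One can conclude only that their reports shifted further, because corrected means cannot discriminate between the explanations. The investigators should fit each person's untrimmed reports with a mixture of the two baseline distributions, estimating the false-report probability, and compare it by AIC with null and causal-inference models. They should give error rates and best-fitting model counts for each age group, and make a preplanned comparison with and without participants favouring false reports.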